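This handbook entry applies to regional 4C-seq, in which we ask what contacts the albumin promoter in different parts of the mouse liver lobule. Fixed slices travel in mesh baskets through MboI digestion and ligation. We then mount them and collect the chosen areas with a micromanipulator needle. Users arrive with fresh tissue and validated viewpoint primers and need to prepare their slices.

1. Fix small blocks for 4 h at 17°C in 1% paraformaldehyde, then add glycine. This makes thin slices sturdy, whereas under 3 h leaves liver too soft.
2. **Set the vibratome to 8–10 µm.** This matters most. Slices of 50–100 µm are easier to handle, but MboI cuts them poorly, and 4C depends on that cut just as Hi-C does.
3. Permeabilize with 0.2% Tween-20 lysis buffer (20 min, on ice), 1.2% SDS (1 h, 65°C) and 1% Triton X-100 (15 min, 37°C). The slices survive the hot SDS, and the full hour helps digestion.
4. Incubate with MboI overnight at 37°C, then ligate for 8 h at 25°C, because ligation in tissue benefits from extra time. Biotin fill-in is unnecessary for 4C.
5. Before collecting regions, check spare slices of several thicknesses on a gel, since the limit may move with conditions. Expect a shortened smear after cutting and a sharp high band after ligation. Use MboI itself, because micrococcal nuclease also digests overly thick slices.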